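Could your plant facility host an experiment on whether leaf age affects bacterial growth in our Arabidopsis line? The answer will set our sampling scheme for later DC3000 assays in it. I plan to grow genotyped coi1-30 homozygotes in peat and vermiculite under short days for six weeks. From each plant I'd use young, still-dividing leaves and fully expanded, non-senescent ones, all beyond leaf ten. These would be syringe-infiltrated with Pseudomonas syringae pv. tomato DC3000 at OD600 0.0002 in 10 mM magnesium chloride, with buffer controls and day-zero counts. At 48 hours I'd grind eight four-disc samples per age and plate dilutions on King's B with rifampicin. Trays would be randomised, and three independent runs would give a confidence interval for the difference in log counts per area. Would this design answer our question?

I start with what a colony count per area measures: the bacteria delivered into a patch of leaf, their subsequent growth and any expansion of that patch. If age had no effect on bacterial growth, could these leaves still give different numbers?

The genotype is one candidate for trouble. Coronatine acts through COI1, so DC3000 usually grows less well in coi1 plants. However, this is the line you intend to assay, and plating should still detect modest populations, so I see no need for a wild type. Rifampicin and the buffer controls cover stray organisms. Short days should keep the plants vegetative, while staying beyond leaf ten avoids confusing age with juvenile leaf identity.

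Young leaves may take up less inoculum, but your day-zero counts will show that. They will also expand, but that is a real part of how leaf choice affects the per-area counts your later assays will use.

Could a true age difference be hidden instead? In ordinary plants, coronatine can dampen salicylic acid defences and may even out growth between ages. Your plants are genotyped coi1-30 homozygotes, so they lack the receptor for that route. Besides, DC3000 growth in this line is itself the question, so equal counts would be a usable answer. Findings on leaf age are mixed between labs, which is good reason to check it in your own line. I would go ahead as planned and set the sampling scheme from the confidence interval.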